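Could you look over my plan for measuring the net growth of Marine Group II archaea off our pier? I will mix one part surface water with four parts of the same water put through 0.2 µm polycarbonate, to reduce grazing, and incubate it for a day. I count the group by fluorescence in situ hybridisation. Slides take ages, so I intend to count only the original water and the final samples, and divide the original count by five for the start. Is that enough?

You will need time-zero slides too, because your diluent will supply archaea of its own. Roughly a tenth of coastal prokaryotes commonly get through filters of this rating. They are smaller than average, and Marine Group II is among the groups enriched in the filtrate, along with Pelagibacterales and small Actinobacteriota.

1. Revise the expected start to N₀ = N × [D + (1 − D) × f], where N is the original count, D is 0.2 and f is the fraction passing. Start with f near 0.1, allowing roughly 0.02-0.23 for polycarbonate. That puts the mixture at 28% of the original abundance. Dividing by five would add about 0.34 per day of false growth. These figures describe total prokaryotes and are only a rough guide, so your group's error could be larger.

2. Measure f for the archaea themselves by dividing their count in filtrate by their count in whole water. Use the membrane and volume you will use in the experiment, and repeat for each collection. Prepare all slides on 0.1 µm membranes, since a 0.2 µm counting filter can lose the same small cells.

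3. Check total prokaryotes by cytometry if you can, with a threshold that includes tiny, dim cells. Filtrate counts represent real cells and must not be subtracted as background.

4. Fix a sample of each mixture immediately, compare its count with the formula, and calculate growth as ln(Nₜ/N₀)/t from the measured values. If slides are limiting, give these priority. Relative grazer abundance remains 0.2.

5. Incubate some filtrate alone to see whether the archaea in it multiply.

Report that the mixture favours small cells, so its rate may differ from that of the original population. A 0.1 µm filter may give cleaner diluent, but recount before relying on it.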